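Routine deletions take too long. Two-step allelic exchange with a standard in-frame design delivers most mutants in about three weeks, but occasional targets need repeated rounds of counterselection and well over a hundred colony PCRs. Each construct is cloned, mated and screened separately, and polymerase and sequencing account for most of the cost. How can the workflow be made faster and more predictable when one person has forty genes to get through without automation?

Run the genes in staggered batches of about twelve, and set a stopping rule so that difficult targets cannot consume your time. Check Tn-seq data first and send likely essential genes straight to CRISPRi or depletion.

Order all primers in plates, with 700 to 1,000 bp arms and common Gibson overlaps, and assemble into one tested batch of linearized vector. Transform directly into the donor strain if efficiency allows, spot several matings per plate, and use a multichannel pipette for cultures and dilutions.

The most useful extra step is identifying which arm each integrant recombined through. Carry forward and freeze one of each, since integration through the less active arm favours deletion on resolution. After counterselection, patch for marker loss, then screen eight sensitive colonies per integrant in 10 µl Taq reactions with primers outside the arms. Include small, late colonies, which are often the mutants. Save proofreading polymerase for cloning and sequencing templates, and sequence one plasmid initially, then the final locus.

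If 24 to 32 resolved colonies are all wild type, test pools of eight with a deletion-junction primer. If those are negative, stop and switch to a marked replacement, or delete with a complementing copy present. Where essential genes follow in the operon, even an in-frame deletion may lower their expression too far. There, use a terminator-free cassette facing the operon's direction and leave it in, since its promoter may sustain them (check by RT-qPCR). Individual mutants will still take two to three weeks, but forty in three to four months is realistic.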